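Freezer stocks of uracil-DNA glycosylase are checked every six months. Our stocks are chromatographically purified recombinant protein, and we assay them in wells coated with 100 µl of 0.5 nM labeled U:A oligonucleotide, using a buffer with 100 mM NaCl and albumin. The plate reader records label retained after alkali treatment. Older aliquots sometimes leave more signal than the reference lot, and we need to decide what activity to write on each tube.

Use the ordinary buffer and read the stocks directly against the reference. This plate format can underestimate glycosylase in crude nuclear extracts, particularly above roughly 0.5 µg per well, probably because other nuclear proteins occupy the substrate. Such samples need competitor DNA. Our stocks are purified and bring no such proteins, so neither competitor nor a masking test is needed.

1. Prepare a dilution series of the reference lot, including a well without enzyme and one with an excess. These extremes define the signals from intact and fully processed substrate.

2. Make several dilutions of each stock in the same buffer and load them in duplicate. A spread of dilutions helps a weakened stock fall within the useful range.

3. Include lesion-free wells at the highest concentration of each stock. They should keep their label, since loss would suggest contaminating nuclease.

4. Incubate all wells for the same time at the same temperature, then treat with alkali, wash and read. The glycosylase only removes the base, so alkali is required to break the strand and release the label.

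5. Fit the reference readings to y = A·exp(−Bx) + C, where y is signal and x is activity. The response curves because substrate is used up, which makes a straight line unsuitable.

6. Calculate x = −ln[(y − C)/A]/B for each test well. Leave out readings near the plateau, where small signal errors produce large activity errors.

7. Multiply by the dilution factor and divide by the volume added to obtain activity per microliter of stock. The usable dilutions should agree. If they do not, prepare them again to rule out pipetting error.

8. Label the tube with the mean and the date. When the controls pass, accept a reproducibly low value as reduced activity in that aliquot, and either adjust the working volume or replace it.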